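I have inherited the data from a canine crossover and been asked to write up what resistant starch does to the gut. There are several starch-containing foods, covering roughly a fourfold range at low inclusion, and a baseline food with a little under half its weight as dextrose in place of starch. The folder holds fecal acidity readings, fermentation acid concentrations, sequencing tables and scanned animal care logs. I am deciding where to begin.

Fecal measurements reflect how well a dog tolerates its food as well as what its bacteria ferment. This much dextrose can bring on diarrhea, probably osmotically, and with it higher pH, fewer short-chain fatty acids and different microbes. I could easily mistake a sick baseline for a starch benefit.

So I will open the care logs first, particularly as labs do not all see the same thing. For each food I need intake, weight change, fecal dry matter and stool grade, ideally 3.5–4 when 1 means liquid and 5 means hard.

Next I will divide wet acid values by the dry matter fraction, which fixes dilution alone, and contrast every pair of foods. High diversity will not reassure me, since it can accompany diarrhea.

If the baseline dogs had diarrhea, I will give that as the likely reason they stand apart and fit the tolerated foods separately. Their total acids and microbiota may hardly differ across this range, which would leave the value of larger doses open.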